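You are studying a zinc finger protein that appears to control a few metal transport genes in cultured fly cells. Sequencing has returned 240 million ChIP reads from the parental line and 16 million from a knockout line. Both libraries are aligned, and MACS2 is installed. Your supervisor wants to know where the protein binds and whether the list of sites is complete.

When a ChIP library with few sites is far deeper than its control, scaling its counts inside MACS2 is not equivalent to sampling fewer reads. Using everything can cost about half the peaks.

**Question 1. Which reads should you give the peak caller?**

Use about five random subsets at up to 1.5 times the control's depth. A target of 24 million gives a fraction of 24/240, or 0.1. Before removing duplicates, run `samtools view -b -s 1.1 chip.bam > sub1.bam`, then repeat with 2.1 through 5.1 to change the seed. Call each subset against the knockout at q = 0.05.

Call all 240 million reads too, because the evidence for the loss is narrow and comes from an early MACS2 version. If that run finds fewer peaks, do not base your confident set on it.

**Question 2. How can you tell whether the list is too short?**

Estimate the fragment length, L, by strand cross-correlation. Call each subset again with `-p 0.001 --scale-to large --nomodel --extsize L`, expecting mostly noise. Run irreproducible discovery rate (IDR) analysis on all ten pairs of lists, and retain peaks that consistently pass 0.01. If these match the default subset calls, strict thresholds probably do not explain the short list. Otherwise, try other subset depths and look for a stable result. Finally, inspect both tracks around related transport genes, reporting any weak additions separately.

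**Question 3. What would justify trusting the sites?**

They need confirmation by a biological replicate or ChIP-qPCR against the knockout, since subsets inherit their library's artifacts. Having under 1% of reads in peaks, or a normalized strand coefficient under 1.05, is expected with so few sites. Relative strand correlation is a better guide to quality.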